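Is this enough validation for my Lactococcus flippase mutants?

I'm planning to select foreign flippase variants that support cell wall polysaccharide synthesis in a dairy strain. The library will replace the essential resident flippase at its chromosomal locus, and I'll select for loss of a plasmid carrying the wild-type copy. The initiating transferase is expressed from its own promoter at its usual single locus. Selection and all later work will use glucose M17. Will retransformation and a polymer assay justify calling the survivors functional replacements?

Survival in a flippase selection shows that a variant copes with the pathway expression and medium under which it was selected. The thing to ask is whether those match the conditions you care about.

They can differ when the initiating enzyme is driven by an inducible promoter. In serotype 2 pneumococcus, for example, most Cps23BJ variants picked with zinc-induced Cps2E fail with natively controlled Cps2E, despite retransforming properly. Hits from that sort of design need another test with native entry.

Your initiating transferase already has its normal promoter and gene dosage. Your variants will sit at the normal flippase locus, and you will select on the medium you plan to keep using. The selection itself therefore supplies the relevant growth test, and a separate tester strain would only repeat it.

Go ahead as planned. Drop survivors without polysaccharide, since shutting down the pathway can be a way to escape. Move each remaining allele into a fresh parent to exclude suppressors elsewhere, and remove the covering plasmid again. Call those that grow and make polymer functional replacements.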